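How much of a result is decided by what we manage to pick up? Purifying a sugar-coated antigen on an antibody column selects some molecules over others. Binding can then differ even at sites far from the one used for capture, probably because the retained molecules bear a distinctive set of sugars.

Microscopy offers a second example. With zinc, the protein vimentin forms thick bundles, but washed electron microscope grids display only sparse scraps. The bundles are probably lost in preparation. In both examples, it is tempting to attribute the properties of the retained material to everything that was there.

**Exercise**

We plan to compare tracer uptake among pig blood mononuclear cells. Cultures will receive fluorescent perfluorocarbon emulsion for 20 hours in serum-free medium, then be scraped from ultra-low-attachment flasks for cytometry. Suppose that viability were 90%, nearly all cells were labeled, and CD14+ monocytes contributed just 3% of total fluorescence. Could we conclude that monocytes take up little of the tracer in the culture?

**Solution**

The conclusion covers everything cultured, while the measurement covers only what was retrieved. If the property under study affects retrieval, its strongest examples may vanish. Harvesting corresponds to the column or grid, and heavily loaded monocytes might, like the bundles, never reach the instrument. Their share of uptake would read low.

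In human cultures, overnight labeling can reduce the measured CD11b+CD14+ fraction about 8- to 17-fold, even with scraping, low-attachment plastic and unchanged viability. The cells may adhere, or may be present with CD14 internalized, which calls for a different test. Whether pig cells behave similarly needs checking.

Withhold the conclusion until monocyte recovery has been measured. Size a paired labeled and unlabeled pilot for 5–12% of the unlabeled frequency. Compare absolute yields, measure monocytes and fluorescence in a cold EDTA rinse of the flasks, and add pig-validated monocyte markers other than CD14.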